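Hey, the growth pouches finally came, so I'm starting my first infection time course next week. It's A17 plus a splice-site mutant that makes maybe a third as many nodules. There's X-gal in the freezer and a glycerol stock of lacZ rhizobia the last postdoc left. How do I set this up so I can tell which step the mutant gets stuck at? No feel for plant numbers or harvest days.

I'd harvest at 4, 7, 14 and 21 days after inoculation, with ten plants per genotype each time. At four or five plants per pouch, use three pouches per genotype per harvest to cover losses, plus one uninoculated pouch each.

1. This week, streak the stock on TY with the appropriate antibiotics and check that it turns blue on X-gal. Look up the strain and plasmid, though the common reporter pXLGD4 uses tetracycline. If it's Sinorhizobium meliloti 1021, also request the more compatible S. medicae WSM419 with lacZ. A weak mutant can seem to stall earlier with 1021, even while A17 is on schedule.
2. Scarify and sterilize about 100 seeds per genotype, chill on water agar for two or three days, and germinate overnight with the plates inverted.
3. Grow in pouches with nitrogen-free Fåhraeus medium at about 22°C with 16 hour days. Keep the roots dark and the paper moist.
4. After three to five days, inoculate each plant with about 0.5 mL of washed cells at OD600 0.02 to 0.05. Mark the root tips on the pouch, because the first infections cluster near there.
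5. Fix roots for an hour in 1.25% glutaraldehyde in phosphate buffer, in the hood, to kill plant galactosidase. Rinse well and stain overnight in the dark at 28 to 30°C in pH 7 buffer with 0.8 mg/mL X-gal and 5 mM each of potassium ferricyanide and ferrocyanide.
6. Score blind, counting colonized curls, threads in root hairs, threads reaching the cortex, primordia and nodules on each root. Record root length, and note pink versus white nodules before fixing.

Look for the first stage where the mutant falls behind, often with a pileup just before it. Few colonized curls suggest early signaling or entrapment, many curls with few threads suggest thread initiation, and stalled threads above empty primordia suggest failed progression. Normal infection with few primordia points to organogenesis. If it catches up later, it is delayed.

Expect a partial block with this allele, and treat this run as a pilot, then repeat twice around the informative days. If you started with 1021, give both genotypes each strain at equal density in the repeats to see whether the step changes. Until then, report it for that strain only. If A17 shows no blue threads by day 7, check the inoculum and stain first.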